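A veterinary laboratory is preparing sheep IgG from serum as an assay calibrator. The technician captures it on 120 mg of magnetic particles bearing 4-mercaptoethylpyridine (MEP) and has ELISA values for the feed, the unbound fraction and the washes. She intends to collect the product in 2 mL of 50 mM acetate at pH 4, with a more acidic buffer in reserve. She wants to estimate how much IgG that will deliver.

Begin with the antibody on the particles, B = feed − unbound − wash. Adding a volume V of eluent to a particle mass m divides it between liquid and surface:

B = CV + qm.

Here C is the dissolved concentration and q is the antibody still held per milligram. Approximate the remaining binding as linear, so that q = KC. Writing c = m/V, the released fraction becomes

f = CV/B = 1/(1 + Kc).

Release therefore improves when either c or K falls. Volume sets c, and the buffer sets K. Because MEP elutes by charge repulsion, going below pH 4 looks like the way to lower K, but in dense suspensions stronger acetate can do far more. Near 20 mg/mL, expect under one fifth to be released at 50 mM and about three quarters at 0.5 M, where K is roughly 0.017 mL/mg. At her intended 60 mg/mL, even that K predicts only half.

The procedure follows from this.

1. Bind and wash in 50 mM Tris-HCl, pH 8, avoiding added salt and water rinses.
2. Suspend equally loaded aliquots at 20 mg/mL in 0.05–1 M acetate, pH 4, and mix thoroughly for ten minutes. For 0.5 M, combine 0.08 M sodium acetate with 0.42 M acetic acid and adjust the pH.
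3. Measure f by ELISA, since total protein also counts contaminants, and calculate K = (1/f − 1)/c for each buffer. The starting value comes from rabbit antibody on one adsorbent, and laboratories report inconsistent results, so sheep IgG needs its own fit.
4. Examine albumin by SDS-PAGE and select the least acetate that meets the yield target. Purity declines with strength, and 1 M eluates may precipitate after a freeze and thaw.
5. Elute the batch in V = mKf/(1 − f), using the desired f. With 120 mg, K = 0.017 mL/mg and f = 0.75, this is about 6 mL.
6. Repeat if dilution is acceptable. Two equal steps give approximately 1 − (1 − f)², or a little over nine tenths.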